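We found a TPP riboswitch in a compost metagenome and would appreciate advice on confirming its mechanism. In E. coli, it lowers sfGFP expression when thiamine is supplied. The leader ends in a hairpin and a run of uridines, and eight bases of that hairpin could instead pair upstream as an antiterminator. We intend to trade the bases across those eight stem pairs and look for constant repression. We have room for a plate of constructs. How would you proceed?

Use that plate for a ladder of mutants, each with its own termination control. The eight-pair design alone could mislead you. Trading bases across as few as four pairs next to the loop can spoil termination without altering complementarity, GC content or the uridine run. You could then see constant expression from a correct model.

First, define the targets. These are the stem pairs whose 5′ members also pair in your proposed antiterminator.

Second, build the ladder in both directions. Make cumulative trades of one through eight pairs from the loop end, and repeat from the far end. The eight-pair version is common to both, giving fifteen mutants. The lowest rungs matter most, since only two or three may be informative.

Third, duplicate all fifteen and the wild type with the aptamer and upstream antiterminator strand cut away. These sixteen controls reveal whether each hairpin can stop polymerase unopposed. Neither a stability calculation nor a damaged uridine run answers that question.

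Fourth, measure replicate cultures of everything, testing the intact switches with and without thiamine. Convert each control's fluorescence, F, into readthrough with (F − B)/(C − B). Here B is the signal from cells without sfGFP, and C is the signal from an otherwise matching terminator-free reporter.

Fifth, identify the rungs where readthrough remains about wild type, using your replicate variation and the thiamine response as the scale. Little is known about how tolerance differs among terminators, and a strong antiterminator may need extra trades, so let these data decide.

Finally, interpret the pairs of constructs. Constant repression with a normal control indicates lost antitermination. Draw your conclusion from the lowest such rungs, and confirm that both directions concur. High expression with a leaky control means the terminator failed, leaving your hypothesis standing. High expression with a normal control suggests a new fold with upstream sequence. If the ladder has no usable rung, mutate the antiterminator's upstream side at positions the aptamer can spare.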